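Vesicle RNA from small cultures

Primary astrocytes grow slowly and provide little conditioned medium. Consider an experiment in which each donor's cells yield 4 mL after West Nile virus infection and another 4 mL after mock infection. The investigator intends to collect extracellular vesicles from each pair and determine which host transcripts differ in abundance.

The customary approach is to pellet everything and discard viral sequences afterwards. However, virions collected with the vesicles have by then consumed sequencing depth, and any host RNA they carried stays in the counts.

Instead, exploit the greater heat stability of vesicles. After clarification for 1 hour at 5,000 × g and 4°C, bring both infected and mock media to 1 U/mL RNase A, omitting detergent. Hold them at 56°C for 1 hour. Virions rupture into the waiting nuclease, while surviving vesicles protect their contents. Neither treatment suffices separately: the enzyme cannot penetrate virions, and heat leaves residual viral RNA. Clear denatured protein for 15 minutes at 3,000 × g and 4°C, treat the supernatant with ExoQuick-TC, and lyse the well-drained pellet in a strong denaturant.

Validation is narrow and may not extend to astrocytes. Beforehand, confirm under normal containment that treatment turns pellets negative by both plaque assay and RT-PCR. Assess the vesicles by electron microscopy, marker blots and RNA staining.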